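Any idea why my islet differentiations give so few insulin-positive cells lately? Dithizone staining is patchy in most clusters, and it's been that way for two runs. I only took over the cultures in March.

My best bet is that the starting cells or their seeding density changed with the handover. Small differences in confluence and passaging can weaken endoderm induction, leaving only parts of each cluster pancreatic. Have the previous person watch a setup if possible, count cells carefully, and start from undifferentiated cultures at about 70 to 80% confluence.

Next most likely is a tired reagent or new lot, especially activin A, CHIR99021 or retinoic acid. Compare lots and stock dates with the last good run, use fresh aliquots, and protect retinoic acid from light. Third is drift in the line, which calls for an earlier vial, a mycoplasma test and a check for karyotype changes.

First, though, stain current clusters with freshly made, filtered dithizone and run C-peptide/NKX6.1 flow, because old dithizone can make decent clusters look poor.

On the next run, use two checkpoints. After stage 1, expect at least 80 to 90% SOX17 or CXCR4 positive cells. If it's lower, restart and address density, activin and CHIR. After stage 4, look for roughly 40% or more PDX1/NKX6.1 double positives. Failure there points to retinoic acid and the other stage 2 to 4 factors. If both pass, check cluster size and replace the ALK5 inhibitor, T3 and gamma-secretase inhibitor. If that doesn't help, co-stain stage 4 cells for CDX2, since without BMP inhibition the double positives can carry this intestinal marker and yield few beta cells. It's only a warning sign, but if many do, check any BMP inhibitor your protocol uses and judge the fix by C-peptide yield.

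If nothing stands out, run an early-passage vial with fresh reagents alongside your current cells.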